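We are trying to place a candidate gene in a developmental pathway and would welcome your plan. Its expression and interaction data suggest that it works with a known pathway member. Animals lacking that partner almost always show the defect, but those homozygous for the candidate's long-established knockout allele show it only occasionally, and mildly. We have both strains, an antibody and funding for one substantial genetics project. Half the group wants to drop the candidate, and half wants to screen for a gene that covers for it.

Both proposals depend on the knockout making no functional protein, so establish that before funding either. An allele can be accepted for years while producing enough protein to conceal most of the gene's role. Screening in that background would also give ambiguous hits, because genes in the same pathway and genes in parallel pathways can both enhance a partial loss.

1. Read the original molecular description of the allele. Be especially wary if it damages regulatory DNA and spares the coding sequence. A severe defect in another organ offers little reassurance, as that organ may simply need more protein.

2. Run a western blot on the affected tissue at the time the process occurs. Load wild type and, if one exists, a confirmed null to identify nonspecific bands. Find out where your antibody binds, because it will miss products lacking that region. Do not decide from total mRNA, which can even increase in mutants.

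3. If any doubt survives, spend the money on a true null. This is the step most likely to change your conclusion. Remove the coding region, or disrupt an essential exon used by every isoform, and check that the protein has gone. A CRISPR edit can eliminate the longest form and leave a shorter one.

4. Examine wild type, the old mutant, the new null and the partner's null in a single experiment. Record both how often and how severely each is affected. Repeat the scoring with an independent marker, and use rescue or a second null to tie the defect to your gene.

5. Choose the next project from that comparison. If the two nulls look alike, the original difference gives you no reason to screen. You would have support for a common pathway, though direct binding and additional required components would remain open questions. If the candidate's null is still milder, test other genes in that verified background.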